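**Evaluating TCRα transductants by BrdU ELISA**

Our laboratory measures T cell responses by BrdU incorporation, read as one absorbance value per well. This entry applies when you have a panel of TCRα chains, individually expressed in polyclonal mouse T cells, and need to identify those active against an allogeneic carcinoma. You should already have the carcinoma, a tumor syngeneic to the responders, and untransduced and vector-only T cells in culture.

1. **Obtain spleens from a strain with the carcinoma's MHC haplotype, plus responder-strain controls.** BrdU reports DNA synthesis, and T cells can destroy a tumor without measurably cycling. Using carcinoma stimulators alone may therefore forfeit something like half the killers. Splenocytes may provide better costimulation or more peptides, although neither explanation is proven.

2. **Arrest the stimulators with mitomycin C at 37°C.** Give splenocytes 25 µg/mL for 45 minutes and both tumors 50 µg/mL for 60 minutes. Wash three times so that residual drug does not inhibit responders.

3. **Set up both assays together.** Combine 100,000 responders with 300,000 splenocytes in round-bottom wells, or with 50,000 tumor cells in flat-bottom wells. Keep the tumor plate because an occasional chain registers only there. Include responders alone and stimulators alone to reveal background incorporation.

4. **Incubate triplicates in 200 µL for 72 hours.** Pulse with BrdU near the end and develop according to the kit instructions. Repeat independently to expose chance positives.

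5. **Judge each plate type separately.** Using ANOVA with Tukey's correction, require an allogeneic signal significantly above the chain's own backgrounds and above the allogeneic signals of both T cell controls. Polyclonal cells already have some alloreactivity.

6. **Retain a chain if either assay is positive.** The second stimulator is there to catch additional candidates, so requiring both defeats its purpose.

7. **Decide by cytotoxicity.** Incubate T cells with untreated fluorescent tumor cells at 2:1 for 24 hours, stain with propidium iodide, and calculate the fraction of fluorescent targets that are dead. Accept chains that significantly outkill control T cells and spare the syngeneic tumor. This removes responses to antigens found only on splenocytes.

8. **Test some rejected chains for killing, or all in a small panel.** Then compare killing with both BrdU results. Evidence for the size of the loss is limited, and a sensitive readout or costimulatory tumor may reduce it.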